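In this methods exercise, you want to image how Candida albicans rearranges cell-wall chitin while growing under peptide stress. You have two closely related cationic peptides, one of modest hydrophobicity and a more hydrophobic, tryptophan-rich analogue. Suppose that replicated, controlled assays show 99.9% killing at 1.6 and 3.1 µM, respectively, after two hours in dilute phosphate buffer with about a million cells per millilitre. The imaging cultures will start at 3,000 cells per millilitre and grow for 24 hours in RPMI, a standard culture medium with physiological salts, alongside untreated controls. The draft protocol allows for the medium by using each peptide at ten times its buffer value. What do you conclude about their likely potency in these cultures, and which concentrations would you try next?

The draft gives me 16 µM of the modestly hydrophobic peptide and 31 µM of the tryptophan-rich one. That presumes the move to RPMI costs both about tenfold, which nobody has measured. I also need cells that are stressed but still growing, so overshooting is as bad as undershooting.

Why might the penalty differ? In dilute phosphate, electrostatic attraction alone can drive a cationic peptide onto the cell. Physiological salt screens that attraction, and divalent cations compete for binding sites. The less hydrophobic peptide has little else to rely on and could lose far more than tenfold. Tryptophan favours insertion at the membrane interface, which is much less sensitive to salt, so the analogue could keep most of its activity. Their twofold difference in buffer is only one dilution step and hardly protects the ranking.

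Salt is not the only change, either. The inoculum falls more than 300-fold. At a million cells per millilitre, 3.1 µM is about two billion molecules per cell, and a sticky peptide might lose an appreciable share to walls, membranes and dead cells. If so, its buffer value overstates the free concentration required. With few cells, and growth inhibition being a less demanding endpoint than 99.9% killing, the analogue might work at or below 3.1 µM.

Could anything rescue the tenfold rule? Serum binding would penalize the hydrophobic peptide, but no serum is mentioned. Adsorption to plastic, proteolysis and regrowth over 24 hours could all weaken it, although so few cells should secrete little protease at first. I see no reason these would conveniently equalize the two.

I therefore think the ranking probably reverses. There is a real risk that 31 µM of the analogue leaves nothing to image while 16 µM of the other does little, though I cannot predict exact values.

Next I would run twofold dilutions in the actual imaging vessels, medium and inoculum for 24 hours, covering roughly 0.1 to 25 µM for the analogue and 1.6 to 200 µM for the other. I would image each where growth is clearly slowed but continues.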